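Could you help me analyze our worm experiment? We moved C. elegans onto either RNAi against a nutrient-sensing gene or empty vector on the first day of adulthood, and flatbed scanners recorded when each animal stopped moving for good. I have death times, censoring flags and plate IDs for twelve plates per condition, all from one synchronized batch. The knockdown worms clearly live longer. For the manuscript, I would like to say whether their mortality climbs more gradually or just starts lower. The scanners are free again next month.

A quick analysis would present a feature of this batch as a property of the gene. It would fit the Gompertz hazard, h(t) = a·exp(bt), and name whichever parameter changed significantly. But the estimates compensate: extra early deaths on knockdown plates raise a and flatten b. Another batch can show the same overall benefit with a very different split, however precise your scanners are.

Here is my plan.

1. Book the scanners for independent batches, with fresh worms, plates and bacteria. This matters most, because even bootstrapping by plate misses variation between batches.
2. Lead the paper with survival curves and the Cox hazard ratio.
3. Count time from transfer in both arms, including only worms alive then. With R's flexsurv package, run `flexsurvreg(Surv(t, event) ~ rnai, anc = list(shape = ~rnai), data = worms, dist = "gompertz")`.
4. Give baseline hazard a (the rate) alongside doubling time ln(2)/b (b is the shape), both with intervals, as descriptions of that batch.
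5. Draw the fits over the Kaplan–Meier curves. Refit with delayed entry a few days after transfer, and again with the longest lives censored. If a and b move oppositely, suspect compensation before proposing a biological trade-off.
6. Fit each new batch on its own. With Δb as the knockdown-minus-control slope and SE as its standard error, compare batches using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²). Repeat for Δlog(a).
7. Assign a label only if the effect recurs in direction and approximate size. Calling the other parameter unchanged takes narrow intervals around zero. Until then, write that knockdown extended survival and that the split awaits replication.

The evidence for this instability comes from female mice at one institution, and these checks are precautions without formal validation. Your repeats will show how stable the split is in worms.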